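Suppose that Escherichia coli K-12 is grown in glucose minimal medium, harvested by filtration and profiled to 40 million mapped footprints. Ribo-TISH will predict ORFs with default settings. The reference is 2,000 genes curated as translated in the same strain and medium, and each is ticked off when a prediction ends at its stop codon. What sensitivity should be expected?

Silent reference genes would depress the score, but these labels come from matching growth conditions. More important is that the criterion never examines length. When a part can pass the test for the whole, the success rate pools complete answers with incomplete ones.

Here a ten-codon call at the end of a 400-codon gene gets the same tick as a perfect prediction. Ribo-TISH is known to report mostly short nested fragments in bacteria. Expect a respectable apparent sensitivity, perhaps around half, although the share of genes recovered at nearly full length may be a tenth or less.

Stop matching therefore cannot show that the genes were found. Score their coding regions by 70% reciprocal overlap:

`bedtools intersect -u -s -f 0.7 -r -a labels.bed -b predictions.bed | wc -l`

Divide by 2,000 for the main result, and report it beside the values for `-f 0.01` and `-f 0.9`. If the fall is steep, open genes passing only the loosest rule in a genome browser to confirm truncation.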